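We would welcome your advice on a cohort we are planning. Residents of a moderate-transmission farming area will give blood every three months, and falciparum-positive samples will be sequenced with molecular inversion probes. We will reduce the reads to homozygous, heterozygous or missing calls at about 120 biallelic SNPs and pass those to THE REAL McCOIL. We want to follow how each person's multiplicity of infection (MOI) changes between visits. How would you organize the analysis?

Give most of your attention to maxCOI, the upper limit on clones. It is natural to set it generously so that no infection is cut short, but it affects simple infections too. In simulated low-transmission P. falciparum data, the categorical method with a cap of 20 and the default starting MOI of 15 estimates some single-clone samples in the teens, although they contain no heterozygous calls. Large overestimates of one- or two-clone infections occur at moderate transmission as well. At both levels, a cap matching the true maximum is more accurate than 20.

This is known from simulations, and how often it affects field samples such as yours isn't established. Your probe data will enter the same model as categorical calls, though, and one bad estimate would look like a person suddenly acquiring a dozen clones. I would proceed as follows.

1. Choose a cap that is realistic for the area. Begin by trying the highest MOI in earlier, independent local reports. That is an unproven way of getting the benefit, so pair it with step 4. Leave room for the complex infections you expect, because too low a cap truncates them.

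2. Set the starting MOI at a value within the cap.

3. Hold the cap fixed across visits. Estimates are sensitive to it, so changing it between rounds could produce an apparent trend.

4. For the run you will report, make a table of person, visit, estimated MOI and number of heterozygous calls. Every row with no heterozygous calls should show an estimate of about 1. Flag those well above it, even if they have been clipped at your cap.

5. State the cap and starting MOI in your methods.

When you draw each person's trajectory, mark the flagged visits as likely artifacts and do not count those jumps as newly acquired clones.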